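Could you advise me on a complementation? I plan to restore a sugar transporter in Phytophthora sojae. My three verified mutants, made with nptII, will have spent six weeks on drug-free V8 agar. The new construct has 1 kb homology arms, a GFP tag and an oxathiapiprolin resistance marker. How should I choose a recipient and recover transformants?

Your lines carry an old marker that may be fading, and a fading activity can still have a large effect. An overexpressed adrenergic receptor with an "uncoupling" mutation still signals, probably because the cell amplifies what little remains. Likewise, partly silenced nptII lets untransformed P. sojae through a second G418 selection, so reusing that drug requires complete loss of transcript and resistance.

For that to mislead you, though, survival must depend on nptII. Your construct is selected with oxathiapiprolin, against which nptII gives no protection. Your mutants may well retain some G418 resistance, but it cannot add colonies. Take whichever grows and regenerates well, select on oxathiapiprolin, then purify through single zoospores and genotype as usual.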